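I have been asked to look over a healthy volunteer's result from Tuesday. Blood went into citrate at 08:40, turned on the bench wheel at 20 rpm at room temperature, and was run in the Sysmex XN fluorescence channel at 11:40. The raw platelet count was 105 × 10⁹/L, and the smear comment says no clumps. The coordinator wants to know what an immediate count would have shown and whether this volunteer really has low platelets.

The tempting first move is to multiply by 1.1 for dilution and allow 10–20% for sitting in citrate. That gives about 116, then roughly 130–145, and I would call it mild thrombocytopenia.

But that allowance suits a tube left standing. Three hours of gentle turning creates enough clumps to roughly double the loss, to about 30%, and fluorescence cannot recover them. The smear does not reassure me, because a criterion of five platelets per clump misses smaller aggregates.

My estimate is therefore 105 × 1.1 / 0.70, or about 165 × 10⁹/L, which is probably normal. Fresh citrate can itself read about a tenth below EDTA, so the circulating count may be higher.

People vary considerably, so I will report the measured value, mark 165 as approximate, and request a promptly counted EDTA sample. EDTA would hardly have changed on the wheel. If this volunteer clumps in EDTA, I will use magnesium sulfate and leave it upright, where it is stable. Rotated for three hours, it would lose about as much as citrate.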